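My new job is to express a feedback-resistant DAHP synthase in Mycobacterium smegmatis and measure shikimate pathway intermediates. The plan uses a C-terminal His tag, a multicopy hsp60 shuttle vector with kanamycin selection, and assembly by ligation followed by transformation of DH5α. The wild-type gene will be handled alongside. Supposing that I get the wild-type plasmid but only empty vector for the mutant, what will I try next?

The two inserts would be nearly identical as DNA, so I should think about their products. One is an enzyme that the cell can't throttle, and I'd be supplying it nonstop. An enzyme like that may consume metabolites needed elsewhere, eliminating correct transformants while empty vector survives.

The hsp60 promoter won't wait for the mycobacterium before it fires. In DH5α, my synthase might siphon off phosphoenolpyruvate and erythrose 4-phosphate. A good ligation would then look like a bad one, and I'd be adjusting insert ratios for nothing.

The precedent is mycobacterial trpE. Its feedback-resistant forms under hsp60 can yield no correct DH5α clones when the wild type clones, yet be recovered by direct electroporation into BCG. Toxicity is the probable cause, despite rich medium and no partner subunit, so I shouldn't expect nutritious plates to save mine. Still, my enzyme and host are different, which makes this a hypothesis to test.

I'll ligate afresh into dephosphorylated vector and split the reaction, giving a little to DH5α and most, desalted, to electrocompetent M. smegmatis. The whole mycobacterial recovery will go onto 25 µg/mL kanamycin for three to five days. If E. coli is the barrier, intact mutants should appear only in M. smegmatis. I'll identify them there by junction PCR and sequence the amplified promoter and entire gene.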